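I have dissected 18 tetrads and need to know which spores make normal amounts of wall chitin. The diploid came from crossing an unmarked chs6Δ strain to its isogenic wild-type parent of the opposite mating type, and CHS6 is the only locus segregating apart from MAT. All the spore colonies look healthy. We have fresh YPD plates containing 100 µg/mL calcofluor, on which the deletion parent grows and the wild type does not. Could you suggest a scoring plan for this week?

Use the plates you have. Their weakness appears when a second trafficking mutation might restore a little chitin to chs6Δ cells. Such a mutation can cause sensitivity at 100 µg/mL without adding chitin, and a modest real gain can go unseen on YPD at 50 µg/mL. Neutral-buffered synthetic complete medium with about 50 µg/mL is the better choice then. In your cross only CHS6 affects the outcome, so each spore should resemble one of two parents that your plates already distinguish.

1. Suspend a little of each spore colony in water at similar densities, and make a tenfold and a hundredfold dilution.
2. Spot these on the calcofluor plates and on plain YPD, with both parents alongside.
3. Grow them at 30°C and read them after two and three days.
4. Call resistant spores chs6Δ, and call those inhibited only on the dye CHS6, with normal chitin.

Expect two of each per complete tetrad. Retest any tetrad that departs from this, and confirm the spores you keep by PCR.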